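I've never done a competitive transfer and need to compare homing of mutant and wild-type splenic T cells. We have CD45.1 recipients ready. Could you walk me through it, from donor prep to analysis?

Inject a 1:1 mix of distinguishable mutant and wild-type cells, then compare each tissue's ratio with the input. Ideally, use CD45.2 mutants and CD45.1/2 controls. If both donors are CD45.2, label one with 0.5 to 1 µM CFSE and the other with 2 µM CellTrace Violet for 10 to 15 minutes at 37°C, swapping dyes in the repeat.

Isolate T cells from age- and sex-matched spleens by negative selection, expecting roughly 10 to 20 million each. Check purity, CD44 and CD62L, and purify naive cells if the subsets differ, since that alone changes homing. Mix by live CD3 counts, wash into PBS and filter. Save an aliquot to measure the actual input ratio.

Inject 2 to 5 million of each population in 150 to 200 µL total by tail vein into four or five unirradiated recipients. Warming the mice makes this much easier. Harvest blood, spleen, and peripheral and mesenteric nodes at one to two hours for entry, or 18 to 24 hours for distribution, which also reflects retention and survival.

Stain for viability, CD45.1, CD45.2, CD3, CD4 and CD8, aiming for at least 1,000 donor events per tissue. Divide each mutant to wild-type ratio by the input ratio, and test the log values against zero, with mice as replicates. A node deficit with excess in blood suggests impaired entry, whereas loss everywhere suggests death or trapping in lung or liver. Repeat with independent donors.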